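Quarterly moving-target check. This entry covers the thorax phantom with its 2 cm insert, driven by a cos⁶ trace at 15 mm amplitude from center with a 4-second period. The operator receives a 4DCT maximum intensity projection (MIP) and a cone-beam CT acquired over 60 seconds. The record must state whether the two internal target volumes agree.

1. Read the acquisition time. On 6-second scans, exhale-weighted motion this large abruptly reduces the contour to little more than the static insert. This scan spans fifteen breaths, so inhale is seen from many angles and the ordinary comparison applies.
2. Contour both images at −600 HU and remove artifacts in one lung window, because differing settings change volumes.
3. Register on the stationary phantom body, so that target offsets remain visible.
4. Apply the usual tolerance. Both volumes should approach 13.6 cc, because that is the space the insert sweeps.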